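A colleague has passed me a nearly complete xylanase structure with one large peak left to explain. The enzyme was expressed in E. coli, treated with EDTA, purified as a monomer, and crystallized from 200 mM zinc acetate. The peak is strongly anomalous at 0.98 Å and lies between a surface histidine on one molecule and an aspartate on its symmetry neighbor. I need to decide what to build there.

I'll build zinc. I would hesitate over an active site that could have carried manganese from the host through EDTA, because that can masquerade as zinc in refinement. This site, however, exists only where two molecules touch in the lattice. It formed in concentrated zinc acetate, and the monomer had no such pocket in which to bring metal along. Ordinary refinement is enough, so I'll set Zn–O distances near 2.0–2.1 Å, include the symmetry contact, refine occupancy, and check for sensible B-factors and a clean difference map.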